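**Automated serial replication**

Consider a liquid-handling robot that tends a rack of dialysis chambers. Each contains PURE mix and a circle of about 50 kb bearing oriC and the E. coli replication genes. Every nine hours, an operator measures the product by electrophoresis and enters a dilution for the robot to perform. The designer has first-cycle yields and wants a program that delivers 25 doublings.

Success depends chiefly on what the robot dispenses. In ordinary mix, shortened circles can emerge after a few cycles and outpace their parent by borrowing its proteins. A model that treats these competitors as present from the outset, or as arising at a fixed rate, suggests that an emulsification stage is necessary. Their formation, however, probably involves breakage and religation and can depend on reaction conditions.

Both the reaction stock and the feeding buffer should therefore give a final 8% (w/v) dextran 200,000 in every cycle. Such crowding may stabilize DNA or proteins, although the explanation remains unsettled. Pipetting must be calibrated for the viscous liquid.

Each cycle begins at 50 pM. Once intermediates in a sample have been completed, the dilution is calculated as full-length supercoiled concentration divided by 50 pM. The program stops when the base-two logarithms of these factors sum to 25.

That target lies near the limit of present evidence. An uncrowded control lasting at least three cycles, inspection for shorter bands and endpoint sequencing should accompany the run.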